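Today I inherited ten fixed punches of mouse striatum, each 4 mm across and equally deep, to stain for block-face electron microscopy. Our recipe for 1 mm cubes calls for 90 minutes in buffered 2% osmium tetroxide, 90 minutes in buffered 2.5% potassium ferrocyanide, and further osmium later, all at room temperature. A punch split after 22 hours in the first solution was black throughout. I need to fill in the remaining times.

A rushed schedule would assign 22 hours to ferrocyanide too, and assume that only penetration matters. That bath can draw osmium out of the rim while the middle is still waiting, and greatly prolonged exposure at room temperature can make tissue fall apart. Yet 90 minutes can leave gradients even at 2 mm.

Nor is a 12-hour cap the answer. Although some labs see damage beyond that, 2 mm brain blocks can stain well with 17–22 hours at room temperature and then more osmium. The disagreement is unexplained, and my punches are twice that thickness.

Unless I find a validated protocol for this size to follow completely, five osmicated punches become pilots. They will get 90 minutes or 6, 12, 18 or 24 hours of ferrocyanide, then identical processing, including the later osmium. In electron micrographs of rim and centre, I will read surface crumbling or pallor at the rim or around vessels as likely overexposure, and faint central membranes as likely underexposure. I will keep the briefest bath that serves both regions.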